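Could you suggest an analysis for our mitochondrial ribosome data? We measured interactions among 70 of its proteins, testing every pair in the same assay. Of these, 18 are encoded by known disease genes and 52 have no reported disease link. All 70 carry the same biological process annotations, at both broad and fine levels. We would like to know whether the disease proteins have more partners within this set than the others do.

Shuffle the disease labels among your 70 proteins, keeping the network fixed. This ordinary permutation test gives the comparison you need.

More elaborate controls are needed when disease genes concentrate in functions that the background represents in different proportions. Because functions differ in connectivity, a gap could then reflect what the genes do. Your proteins all have identical process annotations, so any 18 already have the same functional composition as the disease group. Swapping genes to improve the match would change nothing.

Count each protein's partners, and calculate the median for the 18 minus the median for the 52. Reassign the 18 labels at random 10,000 times, recalculating that difference each time. For a two-sided p value, take the fraction of shuffles with an absolute difference at least as large as yours. Plot all the counts and report the size of the gap, since a group of 18 gives limited power.

A clear difference would show an association within this set of ribosomal proteins. It would not establish that having more partners causes disease.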